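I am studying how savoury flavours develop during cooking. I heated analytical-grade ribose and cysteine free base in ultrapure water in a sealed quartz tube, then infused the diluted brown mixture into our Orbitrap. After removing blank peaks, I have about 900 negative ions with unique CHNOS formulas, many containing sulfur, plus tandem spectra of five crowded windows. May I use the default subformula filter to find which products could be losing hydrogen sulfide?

Apply the filter to your recalibrated spectra, and look for fragments 33.9877 Da below sulfur-bearing precursors. Such filtering misleads when a sample could hold P, Cl or F compounds that merge with the assigned peaks, because it deletes their telltale losses. Ribose, cysteine and water supply only C, H, N, O and S, so your search already covers every element available to the products. You need no audit for others. Report the H₂S losses as candidates, since precursors isolated together can share a fragment.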